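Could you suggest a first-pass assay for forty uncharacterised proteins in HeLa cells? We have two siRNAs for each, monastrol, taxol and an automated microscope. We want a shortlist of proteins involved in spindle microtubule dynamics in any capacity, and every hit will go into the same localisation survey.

The natural choice, aster asymmetry, is a readout that opposite disturbances may share. That causes trouble when hits are sorted by direction: losing an assembly promoter can give the taxol-rescued pattern usually blamed on losing an inhibitor. The cause is unknown and labs' findings vary, so check any such claim if you ever make one.

Your shortlist, however, welcomes both kinds and treats them identically. Even if the ambiguity occurs, it cannot put a protein on the wrong list.

Use the ordinary screen. Score asymmetry after three hours in 70 µM monastrol, with and without 2 nM taxol, alongside control siRNA. Shortlist the rescued increases as involved in spindle microtubule dynamics, and proceed to localisation.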